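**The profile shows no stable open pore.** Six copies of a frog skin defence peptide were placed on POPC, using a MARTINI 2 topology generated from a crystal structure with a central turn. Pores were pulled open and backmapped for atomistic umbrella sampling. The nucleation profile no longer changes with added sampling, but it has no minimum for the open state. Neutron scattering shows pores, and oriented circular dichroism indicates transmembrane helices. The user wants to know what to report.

Reporting that the peptide cannot sustain a pore could blame the molecule for an error in its preparation. The copied turn acts as a hinge, allowing peptides to lodge in the defect as U shapes. These support the rim poorly and outlast atomistic windows, so even a steady profile may be tens of kJ/mol too high. Modestly longer windows will not fix this.

1. Count U-shaped and spanning peptides in the coarse-grained and backmapped pores.
2. Rebuild the topology with all residues helical, including the turn. This is the essential change.
3. Start again from surface-bound peptides. Hold the initial defect for 5 µs, widen it gradually, and give each window 500 ns before backmapping.
4. Repeat the atomistic sampling for three independent preparations and a bare bilayer. Recount the shapes, and confirm that tilts settle and the profile flattens where lining begins.

This remedy has had mixed results across labs, and a lower energy is not automatically correct. Check the new pores against your measurements, and report the hinged run separately as a sensitivity test.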